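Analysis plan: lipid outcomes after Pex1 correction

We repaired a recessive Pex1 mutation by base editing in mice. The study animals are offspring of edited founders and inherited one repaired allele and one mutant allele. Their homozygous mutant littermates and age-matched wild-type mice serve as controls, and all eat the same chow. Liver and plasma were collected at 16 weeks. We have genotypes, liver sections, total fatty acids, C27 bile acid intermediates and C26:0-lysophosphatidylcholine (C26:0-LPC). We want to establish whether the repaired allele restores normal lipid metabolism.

We expect every accumulated lipid, including C26:0-LPC, to be near wild-type levels.

That prediction would be unsafe if an editor had been delivered to the livers of affected pups. There, C26:0-LPC can stay high for months while total hepatic C26:0 recovers, possibly because of phospholipid turnover or supply from uncorrected tissues. Our mice inherited the repair. Every tissue has carried it since conception, so there is no uncorrected source and no pretreatment backlog. One functional allele is enough in this recessive disorder, and the standard analysis applies.

1. Confirm each animal's genotype, and check that the groups are comparable in age and sex. Treat the mouse as the unit of analysis.

2. Review internal standards, blanks and quality control samples with the group labels hidden. Analyze liver and plasma separately.

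3. Compare mutant and wild-type controls for each marker. If a marker does not separate them, report its concentrations without a rescue score, because the denominator would be too close to zero.

4. For the remaining markers, use group means to calculate fractional rescue as (mutant − repaired) / (mutant − wild type). Zero means no benefit, and one means full normalization.

5. Obtain 95% confidence intervals by resampling mice within each group and recalculating the ratio.

6. Count C26:0-LPC toward efficacy alongside total C26:0, phytanic acid, pristanic acid and the bile acid intermediates. Score the liver sections blind, and compare them with the lipid findings.

7. Conclude that metabolism is restored if the estimates lie near one with narrow intervals. Report wide intervals as inconclusive.

If C26:0-LPC remains at mutant levels in these animals, we will treat it as a real warning. We will verify sample identity and the assay, then investigate whether the repaired allele works fully, including whether it carries an unintended nearby edit.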